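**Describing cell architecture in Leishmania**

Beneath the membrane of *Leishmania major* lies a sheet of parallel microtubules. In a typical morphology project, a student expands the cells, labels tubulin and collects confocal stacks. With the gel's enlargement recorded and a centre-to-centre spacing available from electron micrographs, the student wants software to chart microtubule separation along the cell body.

The customary approach searches near native spacing times gel factor, which assumes that everything expands equally. Yet *Trypanosoma brucei* corsets reach about 300 nm, apparently sixfold, when gel, cell length and round axonemes suggest about 4.7-fold.

Neither factor transfers to *Leishmania*, where 310–470 nm is only a rough guide. Fourier-transform about ten flat patches, searching across the stripes at 0.8–2 times the predicted period and extending the range if a peak touches its edge. Then centre the software's window on the measured mean, covering the spread among patches.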